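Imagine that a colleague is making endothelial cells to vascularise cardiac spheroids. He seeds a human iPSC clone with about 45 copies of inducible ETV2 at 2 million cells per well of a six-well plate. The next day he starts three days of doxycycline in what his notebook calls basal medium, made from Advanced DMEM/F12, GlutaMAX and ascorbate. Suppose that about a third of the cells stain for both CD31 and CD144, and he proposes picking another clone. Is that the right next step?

The word "Advanced" is the detail to catch. His mixture is LaSR, in which a high-copy clone can be expected to give only about 30% double-positive cells, so this reading is no reason to discard the line. Plain DMEM/F12 gives over 95%. Despite being called basal, the Advanced formulation contains insulin, and adding insulin to plain medium lowers purity, although nobody knows how much of the gap it explains.

His density is fine. He should again seed on Matrigel in mTeSR with 10 µM Y-27632, then rinse at 24 hours and switch to plain DMEM/F12 with 1 µg/mL doxycycline. He should add no serum or growth factors, and leave out ITS and standard B-27 to be safe. After daily feeds, he can collect the cells with Accutase at 72 hours.

The cell count will go down during induction. He should keep this clone, repeat the run in plain medium, and expand the harvest for two days at about 30,000/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, before assembling spheroids.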